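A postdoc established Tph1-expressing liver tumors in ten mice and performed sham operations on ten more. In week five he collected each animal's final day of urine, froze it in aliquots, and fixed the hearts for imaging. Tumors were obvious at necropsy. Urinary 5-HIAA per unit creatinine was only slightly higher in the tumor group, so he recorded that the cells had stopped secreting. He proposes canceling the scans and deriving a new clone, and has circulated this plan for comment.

Keep the scans and the clone until serotonin itself has been measured in the remaining urine. Although 5-HIAA is standard for patients, mice can develop substantial right valve remodeling with little change in it. His result is therefore compatible with a working model. Mice can also dispose of serotonin as a glucuronide, though whether that accounts for the weak signal is untested.

The stored material allows a better test:

1. Thaw an unused aliquot from each mouse and centrifuge it for ten minutes at 2,000 × g and 4°C. Adjust the supernatant to pH 2–3.
2. Set up C18 HPLC with electrochemical detection and standards spanning 50–5,000 nM, or use LC-MS/MS with a deuterated serotonin internal standard.
3. Use spare sham urine to find a workable dilution and the limit of quantification. Even tumor animals are likely to excrete only trace amounts.
4. Determine unconjugated serotonin and creatinine in every sample.
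5. Compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] between tumor mice and their concurrent shams. This is the deciding readout, and a working model may show a severalfold rise in the ratio before logging.
6. Image the hearts and graph each mouse's value against its tricuspid and pulmonary valve volumes. Verify that the mitral and aortic valves are unaffected. Label the groups, since a pooled correlation does not demonstrate a dose response.

Raised serotonin with enlarged right valves would support the model regardless of 5-HIAA. If neither appears, investigating the cells becomes reasonable.

This recommendation has a narrow evidence base, and results elsewhere have been mixed, so he should confirm the pattern in his next cohort. Adding mice with unmodified tumors would address nonspecific tumor effects. Any comparison of right ventricular and peripheral blood belongs in separate animals, because puncture can damage hearts intended for imaging.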